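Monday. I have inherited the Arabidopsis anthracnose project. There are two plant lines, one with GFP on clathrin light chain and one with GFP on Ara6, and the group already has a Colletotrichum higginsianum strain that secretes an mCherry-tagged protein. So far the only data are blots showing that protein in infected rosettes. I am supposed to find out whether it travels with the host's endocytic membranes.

My instinct is to clear the extract at 30,000 × g and collect small coated vesicles at 100,000 × g. That could throw away most of what I want. In Nicotiana benthamiana with late blight, effectors come down with these baits chiefly from the slower pellet. The likely explanation is that plant clathrin lingers until the early endosome, so the beads catch fairly large compartments. The evidence is qualitative and comes from a different host and pathogen, so I will favour the slow pellet while testing both.

First, I need heavily infected tissue, since only a small minority of vesicles will be loaded. Three to four days suits late blight, but I must check that host cells are still alive with this fungus.

Next, I will homogenize without detergent, remove debris, collect the 30,000 × g pellet, and spin its supernatant at 100,000 × g. Each pellet gets resuspended without detergent and put on its own anti-GFP beads. If material runs short, the slow one goes first.

Then I will blot eluates representing equal rosette weights and compare both total mCherry and mCherry divided by captured GFP bait. That decides which fraction I continue with. Inputs cannot tell me, because cargo can sediment beside the bait in unrelated vesicles, perhaps fungal ones. Nor can endosomal markers, which I expect in both eluates.

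I need four controls. An mCherry-tagged secreted protein that stays outside plant cells should vanish on capture, even if it pellets. Endoplasmic reticulum, Golgi and chloroplast markers should vanish too, which spins and gradients alone will not achieve. Cargo expressed in the plant without its signal peptide should bring down a known partner but neither bait. Finally, the puncta should take up FM4-64 and disperse in Triton X-100 while the bait protein persists.

Even then I can only write "associated". Claiming "inside" would take something like protease protection.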